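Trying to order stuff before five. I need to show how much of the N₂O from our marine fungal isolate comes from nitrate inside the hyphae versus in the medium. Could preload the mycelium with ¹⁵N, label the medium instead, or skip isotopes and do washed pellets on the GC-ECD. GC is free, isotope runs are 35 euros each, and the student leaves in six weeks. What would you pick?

I'd label the medium and use the free GC for totals. You can set and check the medium's enrichment, whereas preloading takes time to optimise, may label only part of the store and also labels biomass. Washed pellets alone show that internal stores can make N₂O, but not their share when external nitrate is present.

Today, order 1 g of sodium ¹⁵N-nitrate (98 atom% or better), serum bottles, butyl stoppers, crimps, 12 mL Exetainers, and helium and N₂O standard if needed. Ring the isotope lab to confirm turnaround, the amount required and that they accept enriched N₂O.

In week one, grow mycelium on unlabelled nitrate, wash three times in nitrate-free artificial seawater, and run anoxic GC time courses with and without nitrate. Measure internal nitrate in boiled extracts, and check the last wash.

In week two, add about 100 µM ¹⁵N-nitrate to four bottles and sample at three early times, before the pools mix much. With two killed and two unlabelled controls, that is 16 runs for 560 euros. Request masses 44, 45 and 46. The medium's share is the N₂O's atom% excess divided by that of the medium nitrate. The remainder is internal nitrogen, which should be covered by the fall in stored nitrate.

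Freeze filtered medium at each sampling to check for dilution by leaked nitrate. If the internal share proves tiny, preloading is the more sensitive follow-up and uses the same tracer. In that case, measure the stored nitrate's ¹⁵N fraction in three washed time-zero samples and divide the N₂O's excess ¹⁵N by it, or any leftover unlabelled nitrate will make the internal share look too small.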